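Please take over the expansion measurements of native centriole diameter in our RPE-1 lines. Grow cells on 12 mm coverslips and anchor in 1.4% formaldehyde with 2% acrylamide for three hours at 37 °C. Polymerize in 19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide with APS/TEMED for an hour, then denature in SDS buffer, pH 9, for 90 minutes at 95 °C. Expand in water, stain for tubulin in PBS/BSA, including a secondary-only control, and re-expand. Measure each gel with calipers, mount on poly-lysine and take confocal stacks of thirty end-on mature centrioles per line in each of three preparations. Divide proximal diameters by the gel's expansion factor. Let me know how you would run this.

We can start with the size of the ring against the microscope's blur. A centriole's proximal end is roughly 200 to 250 nm across, and this gel should expand about fourfold, giving 800 to 1,000 nm. Confocal lateral resolution is roughly 250 nm, so the ring should be clear, and end-on views put the poorer axial resolution along the barrel. That barrel expands to nearly 2 µm, enough to tell its ends apart in a stack. Antibodies add perhaps 15 to 20 nm, but because we stain after expansion, that amounts to only several nanometres at native scale.

The larger question is whether the centriole expands as much as the gel. A heavily crosslinked structure could resist swelling, making the calculated diameter too small. Here there is no strong prior fixation, and we have roughly 0.5 M formaldehyde alongside 0.3 M acrylamide, which favours anchoring while limiting protein crosslinks. SDS should penetrate a gel under a millimetre thick within minutes to tens of minutes, so 90 minutes at 95 °C leaves time to loosen the structure. Some local mismatch remains possible, but these conditions give us little reason to expect much.

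The gel will shrink to roughly half its expanded width in PBS, which would matter if we measured and imaged it in different states. However, the calipers come after re-expansion, just before mounting. A 12 mm gel becomes about 50 mm, so a half-millimetre reading error is around 1%, or 2 nm in the final diameter. Measuring each gel accounts for differences in swelling, and poly-lysine limits drift. End-on centrioles are a minority, but tens of thousands of cells per coverslip should easily supply thirty, and a ten-degree tilt shortens one axis by only about 1.5%.

I would run this as written. I am fairly confident that the remaining risks are small and that the corrected diameters will be good estimates of native size.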